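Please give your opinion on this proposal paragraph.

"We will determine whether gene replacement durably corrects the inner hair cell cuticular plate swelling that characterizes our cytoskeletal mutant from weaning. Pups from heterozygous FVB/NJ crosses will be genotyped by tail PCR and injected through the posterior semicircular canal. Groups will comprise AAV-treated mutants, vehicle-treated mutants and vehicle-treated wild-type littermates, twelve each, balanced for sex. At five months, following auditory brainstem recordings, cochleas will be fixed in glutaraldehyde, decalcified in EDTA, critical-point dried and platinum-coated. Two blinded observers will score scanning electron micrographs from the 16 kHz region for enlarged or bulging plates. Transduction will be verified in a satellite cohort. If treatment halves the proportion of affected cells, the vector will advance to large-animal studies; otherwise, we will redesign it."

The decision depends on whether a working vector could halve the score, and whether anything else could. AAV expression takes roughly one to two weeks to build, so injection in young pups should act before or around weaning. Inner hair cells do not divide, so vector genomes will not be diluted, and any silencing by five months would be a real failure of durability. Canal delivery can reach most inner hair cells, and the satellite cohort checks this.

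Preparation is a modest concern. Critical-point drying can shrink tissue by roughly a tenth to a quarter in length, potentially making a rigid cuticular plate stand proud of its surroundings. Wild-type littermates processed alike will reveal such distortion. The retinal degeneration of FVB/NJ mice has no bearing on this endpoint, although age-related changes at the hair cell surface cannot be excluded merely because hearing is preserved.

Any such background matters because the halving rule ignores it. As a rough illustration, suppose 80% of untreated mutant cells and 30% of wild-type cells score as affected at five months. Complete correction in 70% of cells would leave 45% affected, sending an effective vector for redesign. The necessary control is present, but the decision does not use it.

Would subtracting that background suffice? Only if normal and mutant surfaces remain distinguishable, which takes experimental findings in the strain to know, rather than reasoning. Wild-type FVB/NJ plates look regular at one to two months, when surface scoring is informative. By about four months they can be enlarged and knobbed despite good hearing, and hard to tell from swollen mutant plates. The evidence is narrow and may not extend to other strains or outer hair cells, but five-month FVB/NJ inner hair cells fall squarely within it.

The study should proceed with transmission electron microscopy of radial 16 kHz sections as the deciding endpoint in all three groups. Normally aged plates stay dense and homogeneous, so the halving rule should count discontinuous or displaced plates, using criteria set from the wild-type littermates.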